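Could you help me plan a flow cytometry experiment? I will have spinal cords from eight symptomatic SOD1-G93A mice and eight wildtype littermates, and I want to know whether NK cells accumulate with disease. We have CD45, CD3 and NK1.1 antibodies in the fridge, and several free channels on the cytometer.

Most people would simply count CD45+CD3−NK1.1+ events, but that gate admits myeloid cells. With at least one panel, NK1.1-stained microglia and other myeloid cells are more frequent in symptomatic SOD1-G93A cord than in wildtype. Labs get different results, so test your own gate.

Add CX3CR1 and F4/80, and backgate your live, single candidate NK cells in both genotypes. Remove any CD45-intermediate CX3CR1+ microglia and CD45-high F4/80+ cells. Don't exclude on CD11b alone, since mature NK cells carry it. Confirm the remainder with NKp46 or CD49b, and compare your groups on that count.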